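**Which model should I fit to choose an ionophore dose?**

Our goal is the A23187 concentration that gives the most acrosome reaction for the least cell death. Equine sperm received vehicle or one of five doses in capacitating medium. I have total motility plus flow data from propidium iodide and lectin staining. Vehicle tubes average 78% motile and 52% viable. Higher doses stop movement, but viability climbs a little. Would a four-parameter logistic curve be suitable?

Numbers like these arise when motile sperm agglutinate head to head and fall outside the cytometer's gate, leaving dead cells overrepresented. Ionophore stops the swimming and releases live cells, so it appears to improve survival. Your vehicle tubes probably understate viability by over 20 points and overstate total acrosome reaction. Since the error changes with dose, no choice of curve will repair it.

Repeat the series, locking in viability before separating the cells, because separation damages live membranes. Incubate at room temperature in the dark.

1. Read total motility on a separate aliquot of each treatment.
2. Dilute about twentyfold to one million sperm/mL in 1 mL of Dulbecco's PBS with calcium and magnesium.
3. Stain for 30 minutes with 1 µL of fixable red amine-reactive viability dye.
4. Add 145 µL of 16% paraformaldehyde and refrigerate for six hours at most.
5. Spin, resuspend in 1 mL of wash buffer (calcium- and magnesium-free PBS with 2 mg/mL BSA), and spin again.
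6. Resuspend in 200 µL of 1% Triton X-100 for 10 minutes.
7. Add 800 µL of wash buffer, spin, and resuspend in 133 µL of Accumax.
8. Stain for 10 minutes with 10 µL of FITC-PSA (about 37.5 µg/mL final, confirmed by titration).
9. Add 200 µL of Accumax and acquire.

Cells dim for viability dye were membrane-intact, and PSA-dim cells are reacted. Before fitting anything, subtract percent motile from percent intact. Vehicle tubes should give roughly zero or above, and a deficit well beyond four points calls for microscopy. A gated fraction that rises as motility falls also suggests lingering bias.

Then choose your dose using intact, total reacted and live reacted percentages alongside motility, because live reacted sperm may be immotile. The live reacted figure may change little, though evidence in motile samples is thin. Validate incubations beyond two hours with the same checks.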